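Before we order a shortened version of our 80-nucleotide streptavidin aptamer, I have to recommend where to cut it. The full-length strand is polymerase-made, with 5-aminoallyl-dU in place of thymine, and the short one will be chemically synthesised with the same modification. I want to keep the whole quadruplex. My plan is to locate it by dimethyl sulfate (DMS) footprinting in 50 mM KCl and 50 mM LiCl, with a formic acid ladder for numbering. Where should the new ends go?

First I must mark every aminoallyl-dU on the sequence, before assigning a single guanine. In enzymatically made aptamers these residues give bands in both the formic acid/piperidine and DMS/piperidine lanes, just as guanines do. If I counted them as purines, my numbering would drift and I could trim away part of the quadruplex.

Using a ladder from the same modified strand, I will assign its bands to A, G and aminoallyl-dU, and the DMS bands to G and aminoallyl-dU, without forcing a band onto every modified site. I will score potassium protection at guanines only and put the cuts outside the protected tracts.

Is that sure to work? I can rely on the footprint to map protected tracts in the full-length strand despite the extra bands. The truncation is a design to try, and it needs a binding test. Whether synthetic strands give the same extra bands isn't established, so I would check that beside a thymine version in lithium. I will order a construct spanning all the protected tracts and test its binding.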